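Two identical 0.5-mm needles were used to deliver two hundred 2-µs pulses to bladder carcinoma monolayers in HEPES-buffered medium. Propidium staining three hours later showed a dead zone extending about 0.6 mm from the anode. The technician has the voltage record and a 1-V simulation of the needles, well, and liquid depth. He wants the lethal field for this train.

Cathode bubbles threaten the calculation when pulses last about 100 µs or longer. These lasted 2 µs, so matching needles are suitable, and staining preceded any overnight shrinkage. The field thus equals the voltage V times the simulated value e(r). Killing stops where that field falls to the threshold, so the threshold is V × e(r) at the border. He can use his existing images, measuring r from the anode center perpendicular to the line joining the needles. Since results vary among labs, he should confirm that another voltage gives the same value.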